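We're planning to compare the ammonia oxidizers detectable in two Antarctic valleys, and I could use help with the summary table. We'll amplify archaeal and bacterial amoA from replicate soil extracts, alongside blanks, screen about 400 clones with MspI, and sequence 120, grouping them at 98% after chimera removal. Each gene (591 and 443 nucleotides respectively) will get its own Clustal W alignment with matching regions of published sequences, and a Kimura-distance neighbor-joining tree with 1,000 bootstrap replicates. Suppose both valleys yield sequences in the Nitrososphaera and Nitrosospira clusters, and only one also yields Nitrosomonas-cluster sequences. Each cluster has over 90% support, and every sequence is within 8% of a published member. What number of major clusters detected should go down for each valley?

I'm counting named lineages here, so what matters is whether these three are really distinct and whether the sequences have been assigned to them correctly.

My first question is whether Kimura distances and neighbor joining could have manufactured the groups. The model is simple, saturation at third codon positions can distort deep branches, and high bootstrap support doesn't protect against a systematically wrong model. But to change the count, the error would have to merge or split whole lineages. Nitrososphaera is archaeal and is identified from a separate amplification and alignment, so no tree-building choice could merge it with the other two. Nitrosospira and Nitrosomonas are well-established bacterial groups whose amoA sequences typically differ by roughly 20% or more. Every sequence here is within 8% of a published member, a distance at which the correction for multiple substitutions is small. Another method might rearrange the tips, but it is very unlikely to move sequences between these clusters.

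I also wonder whether Nitrosomonas could have been missed in one valley. Primer bias, shared MspI patterns or a finite clone library could hide a rare member. With, say, 100 bacterial clones from a valley, a lineage making up 1% of the amplicons would be missed about a third of the time, while one at 5% would rarely be missed. That limits a claim of absence, but the table only asks what was detected.

With clean blanks, I'd enter three major clusters for the valley with Nitrososphaera, Nitrosospira and Nitrosomonas (one archaeal and two bacterial), and two for the other (one archaeal and one bacterial). I'd mark Nitrosomonas as "not detected" in the second valley, give the numbers of clones screened and sequenced, and list the 98% groups separately, since they measure finer diversity.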